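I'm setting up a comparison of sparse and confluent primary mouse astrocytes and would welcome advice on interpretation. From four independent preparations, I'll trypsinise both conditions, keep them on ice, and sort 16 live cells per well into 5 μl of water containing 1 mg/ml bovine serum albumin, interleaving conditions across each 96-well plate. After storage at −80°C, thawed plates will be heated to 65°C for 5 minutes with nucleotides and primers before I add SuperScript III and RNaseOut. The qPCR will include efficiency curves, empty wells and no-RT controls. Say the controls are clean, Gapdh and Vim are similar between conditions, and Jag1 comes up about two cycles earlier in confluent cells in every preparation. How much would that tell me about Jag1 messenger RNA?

The detail that stands out is that your cells lyse in water and albumin, with no purification and no RNase inhibitor until after the heating step. Could the RNA degrade enough to distort the comparison? That is unlikely with only 16 cells in 5 μl. Their RNases are greatly diluted, albumin limits losses to the plastic, and the lysates spend most of their time cold or frozen. Skipping extraction also avoids a major source of loss at this scale. Both conditions share the same handling on interleaved plates, and a general loss of RNA from sparse cells should delay Gapdh and Vim too, which you would have seen.

The result would therefore be good evidence that confluent astrocytes contain more Jag1 messenger RNA. Two cycles corresponds to about fourfold at close to 100% efficiency, or about 3.6-fold at 90%. Because you sorted equal cell numbers and both reference transcripts are steady, the increase holds both per cell and relative to those transcripts. The clean no-RT and empty wells rule out meaningful contributions from genomic DNA and reagent contamination.

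Average the replicate wells within each preparation, calculate the efficiency-corrected difference between conditions, and report the four paired values with a confidence interval calculated on the log scale. You can then say that steady-state Jag1 messenger RNA is, on average, roughly fourfold higher in confluent than in sparse cultures.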